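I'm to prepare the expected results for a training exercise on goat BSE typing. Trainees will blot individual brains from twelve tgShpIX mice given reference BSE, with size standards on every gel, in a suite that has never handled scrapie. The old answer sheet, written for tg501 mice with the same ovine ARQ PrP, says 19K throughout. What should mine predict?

Stray scrapie is the usual fear, but this suite has none to contribute.

What bothers me is inheriting an identity rule from another host. Specificity extends only as far as it was examined. The OX40-Cre mouse, meant to delete genes in T cells, also does so in epidermis, and skin effects get blamed on T cells. My trainees could likewise attribute every 21K brain to scrapie, or be failed for a correct blot.

Reference goat BSE gives mostly 19K in tgShpIX, with very roughly one 21K brain in six. Uniformity in tg501 doesn't carry over, possibly because of expression or background. I'll predict that minority without fixing a number, and require separate counts of 19K, 21K and mixed patterns. For identification, I'll supply transmission records too, so trainees can check that efficiency is lower in ovine VRQ mice than in both ARQ and bovine PrP mice.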